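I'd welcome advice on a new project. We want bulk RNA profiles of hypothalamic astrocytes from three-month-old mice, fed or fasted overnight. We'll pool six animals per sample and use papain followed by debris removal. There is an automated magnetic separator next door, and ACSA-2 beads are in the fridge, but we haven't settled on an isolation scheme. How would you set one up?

Before building on those beads, consider that one marker would be defining your cells in a tissue where you haven't seen what else it marks. Lineages often share markers in settings that nobody originally examined. A pair of surface proteins that identifies mostly conventional helper T cells in blood, for example, can pick out regulatory-like cells in breast tumours, possibly because they are changing identity.

For ACSA-2, the population to suspect is oligodendroglia. In four-week-old forebrain, eluates can be about 60% astrocytes and one-third O4-positive cells, probably because some of those carry the antigen. I can't promise the same for adult hypothalamus or your instrument. If it holds, their response to fasting would be reported as an astrocyte response.

Settle it by dividing one suspension. Select half directly with ACSA-2. Incubate the rest with anti-O4 beads for 15 minutes at 2–8°C, wash, run a depletion program, and only afterwards label the negative fraction with ACSA-2 beads. Compare yield and staining for ACSA-2, O4 and viability, in both fed and fasted animals. The tentative juvenile benchmark after depletion is 85% astrocytes and 6% O4-positive cells. If O4-positive cells are rare without it, select directly. Otherwise, deplete every sample first.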